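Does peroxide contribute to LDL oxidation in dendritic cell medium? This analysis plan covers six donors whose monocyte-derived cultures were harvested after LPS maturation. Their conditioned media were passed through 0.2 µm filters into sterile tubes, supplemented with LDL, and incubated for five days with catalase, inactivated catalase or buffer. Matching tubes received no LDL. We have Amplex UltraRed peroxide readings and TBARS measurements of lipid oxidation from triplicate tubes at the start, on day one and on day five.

The analysis will be an ordinary paired scavenger comparison. Days of catalase exposure become hard to interpret when differentiating monocytes are present, because their internal oxidant signal can climb while peroxide in the medium falls. The apparent cause is a change in the cells' own production. In this experiment, filtration removed the cells before any enzyme was added, and the outcome is a chemical change in a tube. Intracellular staining and antioxidant rescue therefore have no role.

1. We will convert Amplex readings to H₂O₂ concentrations using standards prepared in matching medium. Comparing catalase with buffer on days one and five will show whether scavenging worked and lasted.

2. We will subtract from each TBARS value the reading of its matching tube without LDL, since medium components and the enzyme preparation may contribute background.

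3. We will average the triplicates and calculate oxidation as the corrected day-five value minus the corrected starting value. Each donor will contribute one value per treatment, giving six independent sets.

4. We will calculate catalase minus buffer for each donor and report the mean difference with its 95% confidence interval. All six pairs will be plotted.

5. We will compare active with inactivated catalase in the same way, to check whether any protection requires enzyme activity.

If active catalase lowers both peroxide and lipid oxidation while the inactivated preparation does not, we will conclude that H₂O₂ contributes to LDL oxidation in these media. Equal protection by both preparations would suggest an effect of the added protein. If peroxide falls but oxidation does not, we will report no detectable contribution and use the confidence interval to state how large an effect remains possible. Because TBARS is a broad index of lipid oxidation, we will not assign the signal to a particular product.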